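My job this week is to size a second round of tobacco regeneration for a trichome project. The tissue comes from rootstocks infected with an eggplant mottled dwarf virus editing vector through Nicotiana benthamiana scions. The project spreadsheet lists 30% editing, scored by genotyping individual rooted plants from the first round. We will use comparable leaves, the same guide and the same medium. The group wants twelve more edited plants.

The usual calculation divides the plants wanted by the editing frequency, and it goes wrong when that frequency comes from leaf reads. Regeneration apparently favors uninfected cells, so the share of edited plants tends to be only about half the leaf value. If our number described leaf DNA, I would halve it before planning anything.

Our 30%, though, was scored on rooted plants. They have already passed through regeneration, so whatever disadvantage infected cells suffered is included. Halving again would count the same loss twice and double the culture work for no reason. The source tissue, guide and medium are comparable, which makes the first round my best predictor.

I will therefore use the ordinary division: 12 ÷ 0.30 = 40 regenerants on average. I will aim for about 55 to cover chance and rooting losses. The request is for edited plants, so I need no further allowance for complete knockouts. I will still genotype every target copy, check for virus by RT-PCR, and confirm inheritance after selfing.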